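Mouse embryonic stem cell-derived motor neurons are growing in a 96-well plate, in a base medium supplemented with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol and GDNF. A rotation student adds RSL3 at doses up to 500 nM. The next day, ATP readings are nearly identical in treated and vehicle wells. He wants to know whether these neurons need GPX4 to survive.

Flat readings arise when cells either resist a drug themselves or are protected by their medium.

**What could protect these neurons?** β-Mercaptoethanol can block RSL3 killing despite antioxidant-free B27, even though GPX4 lies downstream of cysteine supply.

**What should he change?** He should titrate RSL3 on sister cultures with and without the thiol, excluding it from the latter's drug dilutions, minimizing carryover and normalizing each arm to its own vehicle.

**Why keep both arms?** Reports of protection conflict, so he must check locally. Killing that emerges upon removal reveals masked sensitivity.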